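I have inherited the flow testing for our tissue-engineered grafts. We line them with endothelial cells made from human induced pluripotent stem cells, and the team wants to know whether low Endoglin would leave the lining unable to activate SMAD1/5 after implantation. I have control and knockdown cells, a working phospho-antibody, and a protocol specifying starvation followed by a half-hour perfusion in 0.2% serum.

What will an implanted lining actually see? It will sit in flowing blood indefinitely, with BMP9 somewhere around 0.5–15 ng/mL. Multiplying by this protocol's serum fraction leaves me 1–30 pg/mL, and ALK1 takes about 50 to reach half its maximum. I would be making ligand capture the bottleneck, then perhaps rejecting good cells because of it.

So my deciding runs must use 20% serum, never withdrawn, even from the static wells. I should check that these cells tolerate it and whether a BMP9 spike adds any signal.

I also need adapted cells. I will take lysates after half an hour and after a full day, at 1 and 30 dyn/cm², easing the long runs up to high shear. Each knockdown gets its own matched control, and one starved set stays for comparison.

If our cells behave like HUVECs, the early deficit will vanish in rich medium and pSMAD1/5 will overshoot by the next day. I cannot assume that for stem-cell derivatives, much less implants, so I will look for changes in both directions.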